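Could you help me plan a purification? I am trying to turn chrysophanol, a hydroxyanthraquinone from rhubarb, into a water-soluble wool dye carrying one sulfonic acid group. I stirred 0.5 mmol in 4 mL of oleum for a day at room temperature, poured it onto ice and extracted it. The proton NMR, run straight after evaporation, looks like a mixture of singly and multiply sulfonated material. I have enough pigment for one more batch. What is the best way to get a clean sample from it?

First find out whether the mixture will simplify by itself. Sulfonation can run backward once the excess sulfur trioxide is gone, so your spectrum may show a passing composition. With the related pigment emodin, the di- and trisulfonic acids lose all their extra groups in about three hours in acetonitrile/hexane at room temperature. No disulfonated isomer lingers, and essentially one monosulfonic acid remains. Separating immediately could mean discarding material that was about to become your dye.

That behavior is established only for emodin. Chrysophanol has one hydroxyl fewer and may react more slowly or stop elsewhere, so let a time course decide.

1. Repeat your 24-hour reaction at 8 mL of oleum per mmol. In the hood, pour it cautiously onto ice, extract with ethyl acetate, dry and evaporate. Avoid base washes and exhaustive drying, because leftover acid and water may drive the hydrolysis.
2. Add a known amount of an inert internal standard, take a spectrum at once, and write down the time since quenching.
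3. Stir all of the crude in acetonitrile/hexane at room temperature. This is the step that could spare you the difficult separation.
4. At one and three hours, examine both liquid layers and any solid. A compound that has merely precipitated can otherwise appear to have reacted.
5. For each species, divide a resolved integral by its proton count, then divide by the sum of those quotients to get its mole fraction. Check against the standard that the amount of monosulfonic acid really rises.
6. Purify when the polysulfonated signals are gone, or sooner if chrysophanol starts building up. Silica with 10:1 ethyl acetate/ethanol suits the emodin product and is a reasonable starting point.
7. Confirm the mass, and locate the group by two-dimensional NMR.

If the composition is still moving at three hours, keep following it. If it settles as a mixture, separate it conventionally.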